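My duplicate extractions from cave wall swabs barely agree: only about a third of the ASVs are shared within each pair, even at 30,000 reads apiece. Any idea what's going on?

My best bet is too little template. Cave swabs often yield so few genomes that each PCR captures a different subset, and deeper sequencing can't recover what never entered the tube. First, though, calculate the fraction of reads in the shared ASVs. If it's around 90% or more, your duplicates agree well apart from the rare tail, and you can carry on with abundance-based measures such as Bray-Curtis.

Otherwise, consider these in order:

1. Low input is causing random dropout. Check with 16S qPCR, where a few hundred copies per reaction or fewer spells trouble. Swab a larger area with moistened flocked swabs, elute in less and pool triplicate PCRs. Include a 1:10 dilution to reveal inhibition.
2. Contaminants are filling the gap. Sequence unused swabs and extraction blanks, see whether the unshared ASVs appear there, and screen with decontam.
3. The wall is patchy. If the duplicates came from separate swabs, pool several per site and split the homogenised suspension.
4. Denoising is dropping rare variants. Try pseudo-pooling if you use DADA2.

The quickest bench test is to sequence two PCRs from one extract. Disagreement points to template or PCR, while agreement points to sampling or extraction. If swabs remain too lean, use small scrapings where permitted, or restrict your conclusions to ASVs found in both duplicates.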